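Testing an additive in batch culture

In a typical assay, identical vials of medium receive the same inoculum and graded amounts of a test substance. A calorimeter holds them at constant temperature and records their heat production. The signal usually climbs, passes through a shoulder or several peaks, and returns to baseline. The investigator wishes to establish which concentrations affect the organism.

Shoulders and multiple peaks signal successive metabolic phases, each with its own sensitivity. The initial growth rate samples only the first, and even there opposing parameter changes can cancel.

Replot power P against cumulative heat H and divide the curve at the transitions. Keeping H cumulative, fit P = r0·H·(H0 − H)/(H0 − H + Hf) to each phase, where H0 is the extrapolated heat at exhaustion. Tabulate maximal rate r0 and half-saturation constant Hf beside the matching control values. A raised Hf indicates weaker apparent nutrient affinity, even when early growth looks normal.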